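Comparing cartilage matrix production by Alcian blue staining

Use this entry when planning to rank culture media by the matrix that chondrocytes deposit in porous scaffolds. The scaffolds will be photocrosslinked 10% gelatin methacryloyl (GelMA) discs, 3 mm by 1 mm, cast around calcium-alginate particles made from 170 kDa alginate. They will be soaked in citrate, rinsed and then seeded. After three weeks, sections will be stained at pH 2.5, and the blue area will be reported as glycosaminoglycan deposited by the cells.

Settle what is in the scaffold before seeding it. Alcian blue at pH 2.5 also stains alginate, so leftover template would be scored as cartilage matrix. In GelMA discs of these dimensions, 170 kDa alginate survives two days of citrate, even though unenclosed gels dissolve within 20 minutes. Alginate heated down to about 16 kDa is gone from such discs, by fluorescence, in 48 hours. The outcome is not uniform between labs and must be checked locally.

1. Make test particles from fluorescein-labeled stock, so that you can follow the polymer. Gel it at 20 mg/mL in 13 mg/mL calcium chloride, blend for 30 seconds, centrifuge for five minutes at 1,000 rpm and pour off the supernatant.
2. Combine 16 g of wet particles per gram of dry GelMA with 10% w/v GelMA containing LAP photoinitiator at 2 mol% of crosslinkable groups. Prepare an alginate-free blank to define background.
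3. Cast at working size, since a thinner sample could mislead. Chill for 15 minutes at 5 °C and cure for ten minutes at 365 nm and 10 mW/cm².
4. Image both gels. The labeled one must be clearly brighter, or later darkness proves nothing.
5. Leach at 37 °C for 48 hours in 55 mM sodium citrate in phosphate-buffered saline. Rinse and reimage at the same settings, looking at the centers because they are farthest from the bath. Keep the stock if it matches the blank.
6. If it stays brighter, shorten the chains. Stir 20 mg/mL aqueous sodium alginate under a cover at 80 °C for three days, dialyze against water with a 3.5 kDa membrane and freeze-dry. Repeat steps 1 to 5, and switch if this clears.
7. If neither clears, test a thinner disc or longer leach. Change templates if residue remains.
8. Seed scaffolds made by the passing recipe, and stain unseeded ones alongside them to set the background for ranking the media.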